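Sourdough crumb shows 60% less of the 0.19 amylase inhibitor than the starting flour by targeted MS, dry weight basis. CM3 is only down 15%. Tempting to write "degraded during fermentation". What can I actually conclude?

You can conclude that the measured 0.19 peptides are 60% lower in crumb extracts, but not yet why. Flour versus crumb confounds fermentation with baking, which can lower recovery through aggregation and glycation, differently for each protein. The CM3 drop may be within assay variation.

- Measure freeze-dried dough just after mixing and just before baking. A fall between them implicates fermentation, and an acidified control tests whether pH alone explains it.
- Re-extract the crumb pellet with hot SDS and DTT. Finding 0.19 there indicates insolubility.
- Compare individual peptides, since one falling alone suggests modification or local cleavage.
- Confirm flour and crumb were extracted identically, since hot propanol/DTT with acetone precipitation can recover less 0.19 than ammonium bicarbonate. This varies between labs and may not hold for crumb, so check both samples both ways.

For now, write "Extractable 0.19 and CM3, measured by marker peptides, were 60% and 15% lower in crumb than in flour on a dry weight basis."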